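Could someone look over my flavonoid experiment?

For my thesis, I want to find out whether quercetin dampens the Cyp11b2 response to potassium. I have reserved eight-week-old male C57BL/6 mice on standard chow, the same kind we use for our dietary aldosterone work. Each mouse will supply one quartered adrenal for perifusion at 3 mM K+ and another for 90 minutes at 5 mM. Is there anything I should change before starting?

Swap your reservation for females. Their adrenal pieces make about twice as much Cyp11b2 mRNA after that stimulus, but pieces from males are unlikely to show any increase. Quercetin could then look useless even if it works. Your dietary experience is no guarantee, because an intact male can raise aldosterone even though his isolated tissue fails this assay. The reason is unknown.

Also replace the standard chow with a potassium-deficient diet, under 0.02%, for the final night. It presumably lowers baseline expression, but whether you can skip it remains untested.

Begin with around six females per treatment. Let the tissue settle at 3 mM for 30 minutes, give quercetin or vehicle for 60 minutes, and maintain treatment through your 90-minute stimulation. Subtract the control gland's reference-normalized Ct from the stimulated gland's, and compare those differences between treatments. Vehicle should average near −1, and 10 nM tacrolimus should bring that near zero.

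There is little evidence on males, and another stimulus might work for them. If your thesis requires them, establish that first, with females in the same run.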